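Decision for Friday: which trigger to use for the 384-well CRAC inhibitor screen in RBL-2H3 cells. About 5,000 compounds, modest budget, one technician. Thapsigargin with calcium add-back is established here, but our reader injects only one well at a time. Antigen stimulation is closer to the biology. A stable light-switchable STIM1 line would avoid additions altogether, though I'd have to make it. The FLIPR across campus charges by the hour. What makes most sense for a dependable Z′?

I'd use thapsigargin with calcium add-back and pay for the FLIPR. The assay already works in your lab, and simultaneous addition removes the timing drift of your injector. At 320 compounds per plate, you have 16 plates, or roughly four to six instrument hours plus a pilot.

1. Seed about 10,000 to 15,000 cells per well the day before. Use a no-wash calcium dye for about an hour, with 2.5 mM probenecid if leakage is a problem.
2. In nominally calcium-free buffer, add compounds at 10 µM and thapsigargin at 1 µM for 15 to 20 minutes, keeping DMSO at or below 0.5%. Stagger the plates so that each gets the same timing.
3. Record a short baseline, add calcium to 2 mM final and read for three minutes. Only this step needs the FLIPR, so ask for bench space beside it.
4. Give each plate 32 DMSO wells and 32 fully inhibited wells, such as 10 µM BTP2, allowing enough preincubation for full block.
5. Run control plates on two separate days, and commit once Z′ is at least 0.5. If it falls short, check dispense height and speed first, since dislodged cells add noise.
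6. Retest hits as dose responses, with checks for fluorescence artefacts, toxicity and depolarisation, which reduces entry without blocking the channel.

If the FLIPR proves unaffordable, add calcium with a bulk dispenser and read the plateau at a fixed delay on your own reader, provided a pilot shows that it is stable across the read.

Save antigen for confirming hits, because IgE sensitisation adds variability and it also picks up upstream signalling inhibitors. The light-switchable line would take a couple of months to build and validate, needs uniform illumination and is activated by the light used for green dyes. It becomes worthwhile if you expect repeated screens.

Before Friday, get a quote that includes tips and confirm that the FLIPR has a 384-well head.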